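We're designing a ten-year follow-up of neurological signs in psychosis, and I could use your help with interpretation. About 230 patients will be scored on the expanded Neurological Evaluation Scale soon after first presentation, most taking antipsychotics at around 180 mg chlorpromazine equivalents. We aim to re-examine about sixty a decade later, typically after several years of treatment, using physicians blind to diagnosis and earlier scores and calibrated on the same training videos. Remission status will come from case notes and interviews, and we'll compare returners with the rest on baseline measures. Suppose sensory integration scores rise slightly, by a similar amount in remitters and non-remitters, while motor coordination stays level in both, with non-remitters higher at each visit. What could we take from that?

The first thing I would weigh is what the antipsychotics do besides treating psychosis. Slowing, rigidity and tremor can lower performance on coordination tasks, and non-remitters will probably accumulate more exposure. But if that were driving your results, I would expect the motor gap to widen over the decade. You instead have a gap present early, at modest doses, that stays level. Medication would need to produce a similar excess at both visits despite diverging treatment histories, which seems unlikely. It also poorly explains an equal sensory rise in both groups. Checking dose and extrapyramidal ratings would be enough to size any contribution.

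The small sensory change is more vulnerable, because ten years of ageing or a slight shift in how examiners administer the items could produce it. Shared training videos limit scoring drift, but cannot remove ageing. Neither should distort the comparison between groups much, although both limit what you can say about the cause of the rise.

Re-examining about a quarter of the cohort could also select unusually well patients. To create parallel trajectories, dropout would have to hide deterioration mainly in one group. Similar baseline scores in returners and the rest would be reassuring, though incomplete, and I would regard limited precision as the larger constraint.

You could reasonably conclude that poorer motor coordination behaves as a stable, trait-like marker of a non-remitting course, already present near first presentation. Sensory integration worsens slightly, with no evidence that the change tracks outcome, and without healthy controls followed over the same period you cannot attribute it to psychosis. Report the group-by-time estimates with their intervals, since sixty people can argue against a large divergence but cannot exclude a small one.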